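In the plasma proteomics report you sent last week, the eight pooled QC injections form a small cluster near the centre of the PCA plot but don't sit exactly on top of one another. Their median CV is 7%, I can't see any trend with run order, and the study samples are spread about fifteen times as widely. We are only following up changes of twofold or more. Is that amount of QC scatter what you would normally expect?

Yes, that is normal, and it describes a good run. Pooled QCs never coincide exactly, because each injection carries a little variation from sampling, chromatography, ionisation and peak integration. A median CV of 7% is comfortably inside the 20% or so commonly accepted for discovery plasma proteomics, and a pool should sit near the centre because it approximates the average sample.

With no run order trend and study samples spread fifteen times as widely, there is no reason to add drift correction or rerun anything. A twofold change is far larger than that measurement noise, so biological variation and sample numbers will determine which differences hold up.

Go ahead with the follow-up, using your twofold cutoff alongside the usual false discovery rate threshold. As you shortlist, glance at each candidate's own QC CV, since proteins near the detection limit can be much noisier than the median. For the write-up, the eight injections, 7% median CV and absence of drift are the details to report.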